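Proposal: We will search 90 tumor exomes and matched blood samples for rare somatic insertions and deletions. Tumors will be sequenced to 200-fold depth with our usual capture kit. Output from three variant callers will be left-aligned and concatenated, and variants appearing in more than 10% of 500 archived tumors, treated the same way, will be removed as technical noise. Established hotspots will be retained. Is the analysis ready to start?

Review: My concern is that concatenation lets an archived tumor count against a variant on the strength of a single program. Whenever evidence is accumulated this way, the least discriminating method defines what is considered noise, and it can overrule better methods even when they concur.

Suppose that one caller regularly invents a deletion in a short repeat. A tumor that truly carries that deletion, with clear support from all three, would lose it, and the gene would seem less often mutated than it is. Retaining hotspots protects only what is already known. Real RNA fusions are lost by this route, although whether your indel callers behave similarly remains to be checked.

Please revise the plan so that every call, archived or new, keeps its caller labels, and agreement is assessed before recurrence. Begin with two of three callers in the same tumor, and compute archive frequency from those calls only. Alongside it, give the frequency for each caller. Where one alone is high, disregard its vote and review what the other two found. The vote threshold and cutoff will need tuning for exomes, so run confirmed indels through both versions, excluding each patient from the archive and disabling hotspot retention. Record the step at which any is lost, since that shows what would happen to the unfamiliar variants you hope to find.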